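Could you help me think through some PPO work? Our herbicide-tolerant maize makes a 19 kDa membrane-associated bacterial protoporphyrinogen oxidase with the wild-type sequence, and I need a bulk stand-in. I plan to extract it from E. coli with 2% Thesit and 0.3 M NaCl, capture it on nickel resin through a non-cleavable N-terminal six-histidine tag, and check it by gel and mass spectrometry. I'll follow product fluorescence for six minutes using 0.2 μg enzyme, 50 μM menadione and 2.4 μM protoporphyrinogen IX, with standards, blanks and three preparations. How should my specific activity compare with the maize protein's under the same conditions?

A 19 kDa bacterial PPO that uses menadione fits the HemG family, which are flavodoxin-like enzymes carrying FMN. In E. coli, the protein folds in a familiar environment, acquires its flavin and associates with the membrane. On extraction, Thesit replaces that membrane with mild, nonionic micelles, while 0.3 M salt loosens electrostatic contacts without unfolding it.

The tag stays attached throughout and could conceivably disturb folding or catalysis. To change activity substantially, it would have to obstruct flavin binding, substrate access or assembly. In this fold, the N-terminus emerges at the opposite end of the sheet from the FMN site, so a short flexible extension is unlikely to do that.

During column washes and waits, the enzyme could lose some noncovalent FMN, which a gel or denaturing mass spectrum would not reveal. Halving the activity would require about half the molecules to lose it. Flavodoxin folds generally bind FMN tightly, so a prompt, cold purification should leave most of the enzyme loaded.

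In the assay, the enzyme repeatedly takes electrons from protoporphyrinogen and passes them to menadione, which is in roughly sevenfold excess over the three equivalents needed. Protoporphyrinogen runs out first. Assuming 100–200 μl, roughly 10 pmol of enzyme meets 240–480 pmol of substrate, enough for about 25–50 turnovers. The trace may therefore bend within six minutes, but continuous reading reveals this and allows the early slope to be used, while blanks account for spontaneous oxidation.

The specific activity should be comparable to that of the maize protein, probably within roughly twofold, making the preparation a reasonable functional stand-in. The comparison should use initial rates at matched final detergent concentration, expressed per milligram of PPO itself, since the maize isolate may be less pure.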